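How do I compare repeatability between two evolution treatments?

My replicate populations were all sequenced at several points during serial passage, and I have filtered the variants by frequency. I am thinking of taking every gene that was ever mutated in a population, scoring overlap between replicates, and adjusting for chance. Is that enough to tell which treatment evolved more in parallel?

No, you should also run it without mutations detected at just one time point. Unshared one-off calls pad the union in Jaccard similarity (intersection divided by union), so a treatment rich in them looks less parallel. They can exceed your frequency filter, and the chance adjustment is too small to compensate.

Within each population, keep mutations seen at least twice, and then convert to genes. Report the treatment gap before and after, permuting population labels for each test. If it closes and the lower-scoring treatment lost more genes, those calls probably explain it.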